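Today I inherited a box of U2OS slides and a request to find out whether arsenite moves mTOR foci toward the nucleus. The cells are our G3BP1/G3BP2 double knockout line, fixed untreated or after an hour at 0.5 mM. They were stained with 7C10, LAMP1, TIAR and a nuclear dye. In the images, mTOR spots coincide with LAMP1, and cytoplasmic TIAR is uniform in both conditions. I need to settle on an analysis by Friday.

Arsenite makes me pause over the antibody. In cells that assemble stress granules, 7C10 can show lysosomes while missing granule-associated mTOR, and a full map would require sister slides stained with something like sc-1549-R.

But this line lacks both G3BP proteins, which cells need to build granules in response to arsenite. The uniform TIAR confirms that none formed on these slides. With no granules to account for, I can use the staining I have.

My plan is to outline each cell and nucleus, segment LAMP1, and confirm mTOR enrichment by taking the ratio of mean signal in that mask to mean signal in the cytoplasm around it. Next I will measure the distance from the mTOR-positive lysosomal area to the nuclear edge. I will weight by area so that a merged cluster does not count as one small spot. Thresholds will stay fixed, and I will hide the treatment labels while scoring.

If distances shorten consistently across replicates, I will report that arsenite draws mTOR-positive lysosomes toward the nucleus in this line.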